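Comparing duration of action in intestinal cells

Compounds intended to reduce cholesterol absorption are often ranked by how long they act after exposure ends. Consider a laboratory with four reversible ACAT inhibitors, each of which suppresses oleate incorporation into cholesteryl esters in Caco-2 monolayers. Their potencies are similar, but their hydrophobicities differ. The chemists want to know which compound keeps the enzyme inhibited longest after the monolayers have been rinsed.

Reconstitute the enzyme from each monolayer in mixed micelles with a fixed surplus of cholesterol before comparing compounds. In living cells, unused cholesterol rapidly gathers near inhibited ACAT and fuels a surge of esterification after rinsing. An oleate pulse can therefore make a drug appear spent while it still inhibits some of the enzyme. Whole-cell measurements cannot correct for so local a change.

Qualify each candidate first. Lysates of unrinsed cells must show dose-dependent inhibition. Such inhibition can withstand solubilization and dilution, as it does with K-604, but a compound lost during preparation would be wrongly ranked as short acting. Establish also that product increases linearly with protein and reaction time.

Grow triplicate wells in six-well plates for every treatment and harvest. Rinse all wells identically, including vehicle controls, and sample beforehand and at intervals from 15 to 120 minutes. Add later harvests for tight-binding, hydrophobic compounds, which may persist beyond eight hours.

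Dissolve each monolayer in 75 µL of 2.5% CHAPS, 1 M KCl, 50 mM Tris and 1 mM EDTA with protease inhibitors, retaining a portion for protein determination. Combine 10 µL with 100 µL of micelles composed of 11.1 mM phosphatidylcholine, 9.3 mM taurocholate and 1.8 mM cholesterol. Vortex, then chill on ice for five minutes.

Start the reaction with about 10 nmol radiolabeled oleoyl-CoA complexed with albumin. After exactly ten minutes of shaking at 37°C, extract with chloroform:methanol (2:1), including 50 µg carrier cholesteryl oleate. Resolve the lipids by TLC in petroleum ether:diethyl ether:acetic acid (90:10:1) and count the cholesteryl ester.

Specific activity equals (sample dpm − blank dpm) ÷ (dpm per pmol × minutes × mg protein assayed). Convert this to a percentage of time-matched vehicle, and rank compounds by how slowly they approach 100%. Values above that level call for checks of cholesterol saturation and ACAT abundance.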